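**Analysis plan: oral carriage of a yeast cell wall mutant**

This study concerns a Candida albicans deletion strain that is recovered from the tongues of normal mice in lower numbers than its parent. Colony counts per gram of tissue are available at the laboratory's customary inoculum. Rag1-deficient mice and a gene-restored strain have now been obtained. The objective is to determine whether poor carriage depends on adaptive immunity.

Both strains will be piloted in Rag1-deficient mice at the customary inoculum and a tenfold dilution, because a permissive host can conceal poor colonization at the higher dose. The precedent is slight and bacterial, so the pilot will check its relevance to yeast.

Any separation at a dose giving reliable parental carriage will be confirmed in new animals alongside the restored strain, and interpreted as a defect independent of adaptive immunity. All doses will be reported. Matching counts at a single inoculum will be classed as inconclusive.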